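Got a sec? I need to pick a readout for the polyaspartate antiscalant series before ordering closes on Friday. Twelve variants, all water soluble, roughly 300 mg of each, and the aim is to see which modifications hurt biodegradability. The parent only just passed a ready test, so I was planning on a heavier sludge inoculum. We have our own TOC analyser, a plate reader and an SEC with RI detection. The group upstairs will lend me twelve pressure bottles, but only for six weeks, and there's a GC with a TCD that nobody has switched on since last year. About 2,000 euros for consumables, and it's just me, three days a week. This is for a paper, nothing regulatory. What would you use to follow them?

I'd measure CO2 production in sealed serum bottles, following OECD 310, and read it as inorganic carbon on your TOC analyser. Polyaspartates can stick to sludge or precipitate with calcium, and your modifications may change that, so DOC loss alone could give the wrong ranking. The bottles also need no attention between sampling days.

Use 107 mL of medium in 160 mL bottles with butyl septa, dosed at 20 mg carbon per litre from stocks checked by TOC. That is roughly 6 mg of polymer per bottle. Shake in the dark at 20 °C and sacrifice triplicates on days 7, 14 and 28, keeping a fourth set for about day 56 to distinguish slow variants from persistent ones. With the parent, benzoate and blanks, that makes 180 bottles and uses about 75 mg of each variant. To read them, inject 1 mL of 7 M sodium hydroxide, shake for an hour, let them settle and analyse with minimal exposure to air. Use fresh alkali and treat the blanks identically.

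I'd resist a much heavier inoculum, because it raises the blank and can hide the differences you're after. Run a two-week pilot with the parent at 4, 15 and 30 mg solids per litre, using washed sludge aerated for a few days, and take the lowest level that gives clear, reproducible degradation. Then start the whole series on one batch of sludge.

By Friday, order about 200 bottles, spare septa, crimp caps, needles and a crimper if needed, which should fit your budget. First check your shaker space and that the analyser recovers a carbonate standard in that alkali.

If either is a problem, use DOC die-away in duplicate flasks at 30 mg solids per litre, with a three-hour sample to reveal rapid sorption. Fragments released later may still stick to sludge or glass, so report those results as DOC removal even if that sample shows no loss. The twelve pressure bottles are too few for the series but could confirm the parent and two key variants. Measure oxygen uptake, allowing for nitrification, and initial and final DOC in the same bottles. Some gap is normal because carbon becomes biomass, but high removal with uptake well below 60% of theoretical suggests removal without mineralisation, so go by the oxygen. Save SEC for checking starting molecular weights, and leave the GC off.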